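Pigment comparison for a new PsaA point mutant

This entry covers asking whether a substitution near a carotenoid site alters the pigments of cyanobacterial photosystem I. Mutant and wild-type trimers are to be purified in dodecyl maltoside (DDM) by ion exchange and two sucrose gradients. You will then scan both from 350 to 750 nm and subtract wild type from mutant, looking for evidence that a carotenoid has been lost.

Such preparations can carry unequal loose carotenoid, and a wild-type excess produces a false loss at 350–520 nm. This is established for Synechocystis wild type and its Red_a mutant, so allow for it in other mutants.

1. Scan both samples at room temperature, at an optical density of 0.8 at 680 nm, in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% DDM. Keep these spectra, because repurification would also erase any real difference in loose pigment.
2. Dilute both stocks twofold with the same buffer made with 75 mM NaCl, and spin through 10–30% sucrose in that buffer at 242,832 × g for 12 hours. This essential step largely removes the loose-carotenoid signal while barely changing the red chlorophyll difference.
3. Rescan the trimer bands as before, so that the stages are comparable.
4. Divide each spectrum by its 550–750 nm area and multiply by its chlorophylls per monomer, to compare equal numbers of complexes.
5. Overlay the two mutant-minus-wild-type curves. Record a dip that vanishes alone as loose pigment, and take only a persistent dip forward to pigment analysis and independent preparations.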